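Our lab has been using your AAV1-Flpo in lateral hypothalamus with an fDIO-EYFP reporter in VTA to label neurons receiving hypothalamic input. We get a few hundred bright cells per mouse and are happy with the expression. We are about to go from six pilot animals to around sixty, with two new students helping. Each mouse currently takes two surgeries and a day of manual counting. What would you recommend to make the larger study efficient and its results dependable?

Before scaling up, check how much labeling is retrograde. AAV1 also enters axon terminals, and VTA projects back to lateral hypothalamus, so your bright cells may include neurons that send output there without receiving its input. Labeling can be mostly transsynaptic despite a strong return projection, but this may not hold in your pathway.

1. Coinject CTB with AAV1-Flpo in three or four mice, and label hypothalamic terminals in a few others. Compare distributions across VTA subregions. EYFP cells following CTB suggest retrograde labeling, while a strong shift toward the terminals supports transsynaptic spread. This only works if the CTB and terminal patterns differ. Double labeling identifies ambiguous cells, although its absence cannot exclude retrograde uptake. Include two or three reporter-only mice to measure leak.
2. Validate connectivity by patching EYFP cells while stimulating hypothalamic axons optogenetically in TTX and 4-AP. If direction remains unresolved, describe the population as hypothalamus-connected, or base input claims on recordings.
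3. Inject both viruses in one surgery, confirming comparable labeling in the control cohort. Keep the survival time fixed, typically at four weeks.
4. Reserve one lot of each virus in single-use aliquots, since transsynaptic yield depends strongly on titer.
5. Have each student demonstrate accurate dye injections, then balance groups across surgeons and days. Set placement exclusions beforehand.
6. Automate counting with QuPath or Cellpose, using fixed imaging settings and ABBA for atlas alignment. Your six hand-counted brains provide a benchmark, and blinded checks of about 10% of sections will catch drift.

Run batches of ten to twelve, inspecting the first before committing the rest, and treat each mouse as the statistical unit.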